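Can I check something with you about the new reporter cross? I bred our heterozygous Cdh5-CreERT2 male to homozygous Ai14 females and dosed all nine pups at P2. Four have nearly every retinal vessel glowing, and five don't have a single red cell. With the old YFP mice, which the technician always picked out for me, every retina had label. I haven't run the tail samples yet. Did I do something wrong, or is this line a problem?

You almost certainly did nothing wrong, and the line looks fine. All nine pups inherit Ai14 from their mothers, but only half should inherit Cdh5-CreERT2 from a heterozygous father, so four out of nine is just what you'd expect. The technician was presumably handing you only Cre-positive YFP animals.

Run the tails for Cre, with a known positive and an internal control band. The four glowing pups should be positive and the five dark ones negative. Only if a dark pup carries Cre would I check its reporter genotype and suspect a missed dose, since even a partial dose usually gives some red cells with Ai14.

For future litters, keep your dosing as it is, treat every pup, and plan on twice as many pups as you need labeled. The Cre-negative littermates make useful tamoxifen-treated controls.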